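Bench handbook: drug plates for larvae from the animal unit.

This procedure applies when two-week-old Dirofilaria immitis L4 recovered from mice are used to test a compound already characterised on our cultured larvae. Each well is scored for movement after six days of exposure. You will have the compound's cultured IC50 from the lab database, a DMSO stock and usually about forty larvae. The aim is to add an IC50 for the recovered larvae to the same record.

Host-reared L4 can be far less drug-sensitive than cultured L4 of equal age, which keep moving despite developing poorly.

1. Extend the dilutions to 300–1,000 times the database IC50, solubility permitting, because a series centred on it may miss the response. Moxidectin needs tens of micromolar, so reach at least 100 µM.
2. Inspect the strongest solutions in complete medium, since precipitated drug overstates exposure.
3. Keep one dose near the cultured IC50 and assign most larvae to high doses, where paralysis is likelier.
4. Confirm that responses straddle 50% before quoting an IC50. Evidence covers few drugs, so each shift needs measuring.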